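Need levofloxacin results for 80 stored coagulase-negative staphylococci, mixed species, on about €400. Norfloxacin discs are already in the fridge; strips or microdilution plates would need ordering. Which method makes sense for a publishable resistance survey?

I'd buy levofloxacin 5 µg discs and test all 80 directly by EUCAST disc diffusion. There are zone breakpoints for coagulase-negative staphylococci, the method is publishable, and discs plus agar should cost roughly €100 to €200. Strips for everything could swallow the whole budget before repeats.

Your norfloxacin discs are an accepted screen, but positives still need levofloxacin testing, and there may be many in a hospital collection. The screen can also miss resistance in S. pettenkoferi, whose zones are normally so large that a resistant isolate can still clear the 17 mm cutoff. If the discs are in date and 10 µg, put one on the same plate as a cross-check. Add cefoxitin too, since reviewers will probably want results split by methicillin resistance.

Subculture twice from the freezer, check purity and confirm the species. Swab a 0.5 McFarland suspension onto Mueller-Hinton agar and incubate at 35 °C in air for 16 to 20 hours. Four batches of 20 are comfortable, with S. aureus ATCC 29213 in each. Use the coagulase-negative breakpoints in the current table, as they differ from those for S. aureus.

Spend what remains on 10 to 20 MICs for isolates that stay borderline or discordant on repeat, ordering once you know how many there are. Include any S. pettenkoferi that passes the screen with a zone under about 30 mm, a cautious but unvalidated trigger. Broth microdilution to ISO 20776-1 is the better main method if the paper needs MIC distributions or MIC50 and MIC90 values. Commercial plates will probably exceed your budget, but homemade ones are affordable if you have the time, using levofloxacin powder in cation-adjusted Mueller-Hinton broth at about 0.03 to 32 mg/L.

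In the paper, include one isolate per patient and species, state the breakpoint version, and give zone distributions and percentage resistance with confidence intervals, which will be up to about 11 points either way. Give counts for the rarer species. Expect no S results, because wild-type staphylococci are categorised as I, meaning susceptible with increased exposure, and these must not be pooled with R.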